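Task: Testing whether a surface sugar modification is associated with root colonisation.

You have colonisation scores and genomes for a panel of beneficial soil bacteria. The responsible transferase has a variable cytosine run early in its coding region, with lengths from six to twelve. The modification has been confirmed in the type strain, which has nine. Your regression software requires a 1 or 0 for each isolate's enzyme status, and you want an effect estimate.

Likely trouble: Coding six, nine and twelve as 1 treats three different proteins as equivalent. Losing or gaining one amino acid may inactivate the enzyme despite an intact frame. Inactive isolates would then sit in the active group, which can weaken or distort the association.

Fix: Store frame separately from activity. Assign 1 to nine-base alleles that otherwise match the type strain. Assign 0 to seven, eight, ten and eleven. Leave six and twelve missing, fit the model without them, and state how many isolates were omitted.

Recovering the missing values: For each of those two lengths, test several unrelated isolates for the sugar, including the type strain and a frameshifted isolate as controls. Resequence the run from the cultures tested. Accept a negative only when the acceptor molecule is present. Enter 1 for a consistently positive length and 0 for a consistently negative one, then refit. If isolates sharing an allele disagree, inspect the other pathway genes.

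Limit: The precedent is a single transferase, which does not justify coding untested lengths as 0.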